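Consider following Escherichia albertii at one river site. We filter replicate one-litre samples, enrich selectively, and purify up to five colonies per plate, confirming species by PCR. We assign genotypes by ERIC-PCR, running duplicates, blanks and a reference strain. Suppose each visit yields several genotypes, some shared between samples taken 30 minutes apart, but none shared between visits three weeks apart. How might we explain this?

I'll compare the timescales first. At a rough flow of 0.3 metres per second, water travels about 500 metres in 30 minutes and would cover about 500 kilometres in three weeks. Neighbouring samples can share one dispersed faecal input, whereas successive visits sample entirely different water.

Could ERIC-PCR be merging distinct strains? It could inflate sharing within a visit, but merging cannot explain the absence of matches between visits. Run-to-run drift could, although it would have to alter every recurring pattern while leaving the reference strain stable, which seems unlikely.

I also wonder what five colonies miss after enrichment. A genotype making up 10% of the plated population escapes five picks about 59% of the time, and twenty picks about 12% of the time. Rare residents could therefore hide, but persistently dominant ones should recur, especially as I can recover matches 30 minutes apart.

My reading is real turnover of the dominant genotypes, most likely from changing upstream wildlife inputs that pass through and wash out. I would not claim that no strain persists. Sampling at intervals of days, including sediment and nearby droppings, and sequencing selected matching isolates would establish the turnover time and likely sources.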